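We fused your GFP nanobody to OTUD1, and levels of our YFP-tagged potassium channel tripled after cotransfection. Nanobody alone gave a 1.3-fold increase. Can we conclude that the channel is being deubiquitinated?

Not yet. Deubiquitination is plausible, but a tightly bound, bulky fusion could also stabilise the channel without catalysis, more than nanobody alone does, or alter its expression.

1. Compare with catalytically dead nanobody-OTUD1 (C320S) at matched expression, including a separate transfection marker. This is the quickest test, and a fall towards 1.3-fold implicates catalysis. If levels stay high, retest both fusions with a weaker nanobody (R35Q in vhhGFP4), which may unmask a catalytic effect.
2. Measure channel ubiquitination directly. Lyse in 1% SDS with 20 mM N-ethylmaleimide, dilute tenfold into Triton buffer, immunoprecipitate the channel and blot for ubiquitin. Avoid boiling, which aggregates many channels. If the signal is weak, use HA-ubiquitin.
3. Include untargeted OTUD1 to check that recruitment matters.

Less ubiquitin per recovered channel with the active, targeted fusion than with either control would support your conclusion. Claiming more functional channels also requires current recordings.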